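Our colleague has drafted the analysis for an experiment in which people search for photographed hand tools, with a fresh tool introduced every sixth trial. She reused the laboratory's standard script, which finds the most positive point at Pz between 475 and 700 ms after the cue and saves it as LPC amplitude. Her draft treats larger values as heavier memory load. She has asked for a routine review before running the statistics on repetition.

The script assumes that the window holds a positivity, and that needs checking with these cues. Photographed objects can produce a negative slow wave over frontocentral scalp. As repetition reduces it, voltage increases, which her draft would report as accumulating load even if searches were speeding up. A positive peak would merely pick the least negative moment, and Pz could miss much of the effect.

She should first average over repetitions, using a mean-mastoid reference and a 200 ms pre-cue baseline, and view Fz, Cz, Pz and the window's scalp distribution. The name LPC should stay only if the activity is positive and centroparietal.

If it is negative and frontocentral, she should replace the peak with the signed 475–700 ms mean at Cz. Later presentations minus the first will then be positive when the component has diminished. The N2 (200–250 ms) and N400 (350–450 ms) need separate scores, as both tend to be strongest for a new tool.

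Support for the slow-wave account is still narrow, so she should compare any load claim with speed and accuracy.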